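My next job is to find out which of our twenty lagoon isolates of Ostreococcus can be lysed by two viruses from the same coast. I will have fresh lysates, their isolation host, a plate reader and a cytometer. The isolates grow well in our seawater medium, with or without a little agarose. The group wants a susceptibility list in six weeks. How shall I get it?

They want one verdict per pair, and I am free to pick the test that delivers it. That is harmless only if the available tests agree. When they part company over weak responses, the list partly describes my choice of method, and nothing within that method will tell me so.

For this alga they do part company, though no one has established why. The plate reader is tempting, but on less susceptible strains liquid cultures can miss something like half of what agarose reveals. That is a rough warning from limited evidence. Lawns miss the odd pair too. Either shortcut could shorten my list.

Every isolate will therefore go into both, from one starter and under the same light and temperature. I'll spot 3 µl twice on 0.15% agarose lawns and read them after a week. Liquid cultures get 10^6 cells and 10^7 particles per ml, and fifteen days of fluorescence readings. I'll also count particles, confirming rises by titration against a cell-free control. The list will show plate lysis, liquid lysis and virus production separately.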